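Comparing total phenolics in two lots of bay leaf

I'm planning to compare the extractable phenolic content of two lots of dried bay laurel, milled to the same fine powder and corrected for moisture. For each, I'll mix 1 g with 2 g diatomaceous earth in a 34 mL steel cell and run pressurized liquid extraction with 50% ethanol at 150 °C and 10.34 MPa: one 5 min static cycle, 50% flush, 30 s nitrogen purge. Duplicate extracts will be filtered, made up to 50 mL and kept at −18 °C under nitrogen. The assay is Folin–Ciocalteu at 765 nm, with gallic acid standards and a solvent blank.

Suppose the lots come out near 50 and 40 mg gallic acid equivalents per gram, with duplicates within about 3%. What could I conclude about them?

My first thought is that one five-minute cycle could leave phenolics behind, and that this only cancels if both lots lose a similar fraction. To create the whole gap, recovery from the lower lot would have to be a fifth poorer, say 72% against 90%. With the same species, the same fine powder and plenty of aqueous ethanol at 150 °C, diffusion is fast, and I'd expect recoveries within roughly a few percent of each other. A shared shortfall would lower both numbers and preserve their ratio.

I also wonder about calibration, because bay phenolics don't respond exactly like gallic acid, and Folin–Ciocalteu detects other reductants, including some formed on heating. Those contributions should be broadly similar in two lots of dried bay treated identically. Background would have to differ by a full 10 mg/g to erase the gap, which seems unlikely.

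So I'd conclude that the first lot yields about 25% more extractable phenolics under these conditions, 50 against 40 mg gallic acid equivalents per gram of dry leaf. That difference is well beyond the 3% duplicate spread, and I'd report it as Folin–Ciocalteu total phenolics by this extraction method.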